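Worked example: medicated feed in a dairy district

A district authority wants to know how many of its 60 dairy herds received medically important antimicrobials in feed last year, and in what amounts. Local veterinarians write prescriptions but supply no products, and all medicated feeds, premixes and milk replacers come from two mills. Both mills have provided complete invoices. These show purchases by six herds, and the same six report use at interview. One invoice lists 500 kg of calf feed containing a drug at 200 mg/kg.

The usual approach is to count herds from mill invoices and confirm them by interview, and its weakness is that both can overlook premixes bought directly from veterinarians. Such sales bypass the mill and may go unmentioned by producers. Wherever they occur, even an agreed count is a minimum until it has been compared with veterinary prescriptions and sales.

In this district, however, veterinarians supply nothing, and every product passes through two mills whose invoices are complete. The usual approach is therefore sound, and the authority can report six of 60 herds, or 10%, without collecting clinic records.

To obtain grams of drug, multiply kilograms of feed by the concentration in mg/kg and divide by 1000. The calf feed contributes 500 × 200 ÷ 1000 = 100 g. Repeat this for each delivery, prorate any that straddle the ends of the year, and divide the sum by the cow-years of all 60 herds. Tabulate ionophores separately, since they tend to dominate totals. The result describes amounts purchased, which may exceed the amounts eaten.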